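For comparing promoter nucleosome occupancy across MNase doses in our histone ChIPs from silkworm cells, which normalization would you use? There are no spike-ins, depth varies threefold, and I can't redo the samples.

I'd scale each library to the same mean coverage over mappable nuclear DNA and report relative occupancy. That handles the threefold depth difference. Without spike-ins you can't recover absolute occupancy or a genome-wide change between doses, but you can ask which promoters gain or lose relative to the rest.

Apply identical filters throughout, for example proper pairs, MAPQ of at least 20 and inserts of 140 to 200 bp, and exclude mitochondrial reads and extreme pileups, which matter in the repeat-rich silkworm genome. Calculate the scaling after filtering. For tracks, bamCoverage with RPGC normalization does this.

Treat fragments under 140 bp as a second class, scaled to its own total at each dose. Even light digestion can cut fragile nucleosomes that short, and intact ones swamp them in a combined track, making promoters look empty. This is uncertain in silkworm, so check for a lightest-dose promoter peak that fades with digestion.

For statistics, give edgeR raw promoter counts for each class, with TMM factors calculated from 10 kb genome-wide bins so that a shared promoter response isn't normalized away. With replicates, fit against log MNase dose. Without them, treat the slopes as descriptive and compare groups of promoters. If you have matched inputs, examine them alongside, since dividing by them cancels much of the digestion effect you want.

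Scaling to well-positioned gene-body nucleosomes is a useful second check, and the better choice if repeats take a varying share of reads. Avoid quantile normalization, which forces the doses to look alike.

Finally, plot the dose response against GC content, because MNase releases and destroys AT-rich nucleosomes sooner. If there is a trend, compare promoters with GC-matched regions or subtract a loess fit.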